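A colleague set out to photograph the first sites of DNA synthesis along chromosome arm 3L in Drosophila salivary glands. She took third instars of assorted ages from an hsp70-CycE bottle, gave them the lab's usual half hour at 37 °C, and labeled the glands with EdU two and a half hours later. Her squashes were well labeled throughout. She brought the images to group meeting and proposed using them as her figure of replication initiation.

These images probably mix several stages of S phase, however complete the labeling. A 37 °C shock delays and scatters entry, probably because cells resume transcription at different times. She should repeat the half hour at 35 °C, which narrows entry to roughly 20 minutes. She should also use only larvae about to pupate, whose own S phases have mostly finished. Dissecting 70–90 minutes after heating ends, with a brief EdU incubation and immediate fixation, will catch initiation. A short time course will confirm that window in her stock.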